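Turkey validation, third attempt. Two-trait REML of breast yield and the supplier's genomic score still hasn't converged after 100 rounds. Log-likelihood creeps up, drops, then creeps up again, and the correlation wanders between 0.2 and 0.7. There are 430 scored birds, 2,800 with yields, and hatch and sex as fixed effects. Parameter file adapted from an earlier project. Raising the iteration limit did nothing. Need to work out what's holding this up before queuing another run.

My best bet is that the REML updates keep overshooting, because of a variance near zero or unsuitable inherited settings. I'll run each trait alone first, with its residual free, then work through these:

- If the score's residual converges to zero, I'll fix it at 1% of the score variance and the residual covariance at zero. Otherwise I'll estimate it, plus the residual covariance if birds have both records, removing any inherited constraints. Imputation and pedigree errors can put score heritability well below 1.
- If the inherited starting values are far off, I'll substitute the single-trait estimates, put both traits on similar scales and start with 10 to 20 EM rounds.
- If the score run doesn't show 430 records, I'll check columns and missing-value codes, since unscored birds may be counted as zeros.

If it still wanders, I'll profile the likelihood over fixed correlations from 0 to 0.9. A flat profile means too little information, so I'd report the interval.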